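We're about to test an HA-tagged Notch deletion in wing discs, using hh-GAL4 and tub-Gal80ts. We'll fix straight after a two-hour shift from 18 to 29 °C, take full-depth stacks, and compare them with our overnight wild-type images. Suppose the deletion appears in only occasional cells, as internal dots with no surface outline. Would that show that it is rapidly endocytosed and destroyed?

It wouldn't, since your comparison sets a system that has barely started against one that has run for hours. Soon after repression lifts, expression can be patchy, probably because cells come free unevenly, and the product is still near where it was made. Both features can pass for loss of protein.

You would be reading the dark cells as having degraded Notch and the dots as endosomes, and could assign a sorting defect to a perfectly normal construct.

Wild-type Notch gives that very picture after a two-hour release. It is detectable in isolated posterior cells, in perinuclear puncta that belong to the endoplasmic reticulum. Use this as time zero. Pulse the deletion alongside wild type from the same insertion site, and stain for Calnexin, Rab5 and Rab7 to identify the dots. Then return larvae to 18 °C and follow the protein in single cells. Wild type should reach the Golgi at one hour, the apical membrane at two, and endosomes by four. A clear departure from that sequence would support a trafficking defect, although matching it wouldn't exclude a modest change in rate.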